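An early effect can wear away while an experiment is still running. In yeast, silenced DNA strongly resists transcription two hours after a foreign polymerase is switched on. Under continuous induction it looks barely protected, possibly because the enzyme exploits brief openings over generations. A late reading blends the first response with everything that follows it.

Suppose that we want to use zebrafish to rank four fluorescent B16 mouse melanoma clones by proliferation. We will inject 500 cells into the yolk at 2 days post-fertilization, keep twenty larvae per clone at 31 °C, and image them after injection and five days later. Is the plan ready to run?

Like continuous induction, those five days allow a second process to obscure the first. Here that process is cell loss. B16 burden can reach about 170% of its starting value by day 3, then fall abruptly, possibly through host immunity, since dexamethasone prevents the fall. The endpoint would then understate growth, and might rank the clones by survival.

Unlike the yeast assay, this one cannot simply be read early. Results differ between labs, and yolk grafts may expand, stay flat or decline even when the cells thrive elsewhere. First pilot the yolk against the perivitelline space, with the same cells and temperature. Image daily, taking burden as area times mean fluorescence, summed over all sites. If a peak appears, fix that day for the ranking and use peak over starting burden. Otherwise, use final over starting burden.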